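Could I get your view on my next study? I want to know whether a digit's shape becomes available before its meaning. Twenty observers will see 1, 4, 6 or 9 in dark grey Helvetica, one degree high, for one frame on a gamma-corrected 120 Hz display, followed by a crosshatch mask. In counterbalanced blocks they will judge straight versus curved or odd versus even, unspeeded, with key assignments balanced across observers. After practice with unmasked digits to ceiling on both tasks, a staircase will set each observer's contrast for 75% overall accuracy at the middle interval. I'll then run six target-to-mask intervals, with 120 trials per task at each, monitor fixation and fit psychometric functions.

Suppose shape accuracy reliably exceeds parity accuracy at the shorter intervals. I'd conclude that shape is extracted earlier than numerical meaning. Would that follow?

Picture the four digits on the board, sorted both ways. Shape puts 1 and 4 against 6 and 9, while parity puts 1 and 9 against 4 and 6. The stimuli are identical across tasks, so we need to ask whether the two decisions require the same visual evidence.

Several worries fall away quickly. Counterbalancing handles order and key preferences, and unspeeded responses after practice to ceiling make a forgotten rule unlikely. The staircase, however, fixes only average accuracy. What if the crosshatch hides straight digits better than curved ones? Suppose observers see 20% of straight digits and 60% of curved ones, and answer "straight" whenever they see nothing. Shape scores 80% and parity 70%, with no difference in processing speed.

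This needs two conditions: the poorly seen digits must share a response, and observers must favour it when guessing. It vanishes if detection is equal or guessing is even, and fades at long intervals where everything is visible. Here 1 and 4 share a shape answer but split on parity, and nothing ensures equal visibility.

So the conclusion wouldn't yet follow. First run a present/absent pilot across the six intervals with half the trials blank, and calculate each observer's d′ per digit. Then adjust each digit's contrast until detection matches at intermediate intervals, and use those settings for both tasks. That addresses the guessing cue, though not any difference in the features each task needs.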